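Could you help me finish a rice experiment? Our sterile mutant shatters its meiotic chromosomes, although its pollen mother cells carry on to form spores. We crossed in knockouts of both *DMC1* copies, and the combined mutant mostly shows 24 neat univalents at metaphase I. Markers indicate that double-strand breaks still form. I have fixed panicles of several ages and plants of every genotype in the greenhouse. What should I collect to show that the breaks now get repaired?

Go to your slightly older anthers and find about 50 anaphase II to early telophase II cells per genotype, from several plants. Neat univalents can contain broken chromatids, probably held in place by cohesion until sisters part. For each plant, calculate the fraction of cells with fragments and note how many pieces they contain. Claim repair only if the combined mutant stays near the DMC1-deficient parent at this stage. Compare grain set with that parent too, though this check tells you little if it is also completely sterile.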